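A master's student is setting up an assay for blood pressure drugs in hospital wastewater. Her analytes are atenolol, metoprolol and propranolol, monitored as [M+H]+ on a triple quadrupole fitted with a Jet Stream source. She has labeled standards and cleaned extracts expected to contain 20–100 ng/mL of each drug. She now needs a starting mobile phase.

**1. What would most analysts try first?**

They would use 0.1% formic acid, which is a sound choice here.

**2. When would that choice sacrifice a large, foreseeable gain?**

It would with sartans, most of which can respond about ten times better on this source in 1 mM ammonium fluoride. That expectation is specific to the chemical class.

**3. Does her panel call for the substitution?**

No. All three drugs are basic beta blockers that ionize well in formic acid. She should prepare the usual eluent and proceed with routine validation.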